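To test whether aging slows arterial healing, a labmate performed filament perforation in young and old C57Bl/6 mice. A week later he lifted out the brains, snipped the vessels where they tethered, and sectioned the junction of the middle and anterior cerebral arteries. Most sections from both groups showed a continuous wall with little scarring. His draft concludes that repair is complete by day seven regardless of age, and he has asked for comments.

These walls may never have been torn. In C57Bl/6 mice, the filament usually appears to exit the proximal intracranial internal carotid, probably because it fails to follow a sharp bend there. The wounds may therefore have stayed in the skulls.

He should examine any retained skull bases and withhold the conclusion. Evidence on puncture location comes from few young females, so he should map both ages in freshly euthanized pilots. This means advancing his filament about 2 mm beyond resistance, leaving it in place, easing the brain back and recording the exit.

In new study animals, he should cut the artery flush with the carotid canal's inner opening under direct vision. Because sites vary, the specimen should extend beyond the bifurcation to include both branch origins. He should section from the proximal end, looking for a breach or repaired defect flanked by intact vessel. If it is absent or touches the edge, he should inspect the skull base stump. Healing can be compared only at identified wounds, with the others reported as not located.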